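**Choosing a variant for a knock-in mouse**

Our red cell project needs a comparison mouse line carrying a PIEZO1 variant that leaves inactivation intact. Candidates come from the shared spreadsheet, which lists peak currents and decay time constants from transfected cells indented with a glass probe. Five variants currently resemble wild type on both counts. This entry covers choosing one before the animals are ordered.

1. Treat all five as unclassified. Cells relax beneath a stationary probe, so deactivation probably contributes to decay and can conceal defective inactivation.
2. Test each alongside wild type by cell-attached pressure clamp, which sustains suction. Compare peak/end current over 500 ms, averaging three near-saturating pressures.
3. Measure a −60 mmHg response when rested and immediately after 500 ms at −20 mmHg, because inactivated channels resist reopening.
4. Order only a variant matching wild type on both tests.
5. Include a known slow mutant in both rigs to check for masking, because laboratories' experiences differ.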